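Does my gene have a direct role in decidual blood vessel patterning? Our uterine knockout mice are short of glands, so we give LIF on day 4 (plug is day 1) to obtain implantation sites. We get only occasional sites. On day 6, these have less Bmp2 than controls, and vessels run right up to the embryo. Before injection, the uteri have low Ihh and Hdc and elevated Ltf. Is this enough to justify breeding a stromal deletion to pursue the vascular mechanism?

Your preinjection Ihh, Hdc and Ltf pattern suggests incomplete progesterone priming. LIF may have arrived too early, leaving you with a few sites that attached late by themselves. Young or underprimed decidua could explain your phenotype, so hold off on breeding.

See whether those markers reach day 4 control levels by day 5. If so, move LIF to 09:00 on day 5, using 50 µg intraperitoneally, and verify attachment on day 6 against vehicle-treated knockouts. Then compare day 7 knockouts with day 6 controls.

Late rescue can still leave low Bmp2 and misplaced vessels, so the key test is longer priming during induced diapause. Ovariectomize both genotypes on day 4 in the morning. Inject 2 mg progesterone subcutaneously every day from day 5 until harvest, adding 25 ng subcutaneous estradiol and 50 µg LIF on day 9. Count sites on day 10, and examine Bmp2, Wnt4 and vessels on days 11 and 13.

If the defect disappears, inadequate priming is the likelier explanation. Persistence makes a direct role worth pursuing without proving it, since this approach has support from only one line.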